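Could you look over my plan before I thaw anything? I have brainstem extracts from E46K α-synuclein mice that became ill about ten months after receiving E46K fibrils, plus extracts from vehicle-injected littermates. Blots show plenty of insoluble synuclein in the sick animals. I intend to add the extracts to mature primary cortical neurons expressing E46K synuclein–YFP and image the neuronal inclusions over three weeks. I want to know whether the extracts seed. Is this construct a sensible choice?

Yes, go ahead with the matching E46K construct. Extracts like yours can be missed by that reporter in dividing lines such as HEK293T, probably because slowly growing aggregates are diluted with each daily division. In those cells I would add A53T to speed aggregation. Your mature neurons do not divide, so that dilution cannot occur, and inclusions have the full three weeks to accumulate.

Start with a short dilution series to find an extract dose that the cultures tolerate. Then apply equal amounts of total protein from sick and vehicle-injected mice, with replicate wells for each animal and a few untreated wells. Include a fibril preparation known to seed your neurons, so that you can tell whether each plate worked.

Image weekly at fixed settings, and divide inclusion fluorescence by the number of surviving neurons. Compare the groups at each time point, treating the mouse as the unit of analysis. At the end, stain for phosphorylated synuclein. Inclusions that build up over time, well above the littermate background, can be read as seeding in the ordinary way.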